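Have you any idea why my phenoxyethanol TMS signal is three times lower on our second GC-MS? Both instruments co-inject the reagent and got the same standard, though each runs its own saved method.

My first suspect is a difference between the saved methods, especially the inlet settings, because those control both the reaction and how much reaches the column. Raw areas can also differ threefold between healthy instruments, so check whether signal to noise is really worse.

The quickest test is to silylate some standard in a vial (60 °C for 30 minutes), add a stable compound such as an alkane, and inject it on both instruments. Compare that with co-injection of the same standard and alkane. If only co-injection is poor, the inlet reaction is at fault. If everything is down equally, look at the split or detector.

1. The injection settings may differ. Compare split ratio, sample volume, syringe size and splitless time, since 30:1 against 10:1 would explain it all. Copy the better method's values across.

2. The reaction may be incomplete. Look in full scan for free phenoxyethanol, at m/z 94 and 138. Match the reagent volume, layer order, plunger speed and inlet temperature, including any ramp. If you use MSTFA, which boils near 130 °C, a hotter inlet may give less derivative by driving the reagent off before it reacts. That doesn't hold on every system, and too cool an inlet hurts transfer, so check raw areas at several settings from 100 to 250 °C. Replace that instrument's reagent too, as a punctured vial takes up moisture, and make sure neither wash solvent is an alcohol.

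3. The liner may be different or dirty. Wool provides a surface for mixing, while residues destroy derivatives. Fit the same fresh, deactivated liner in both, change the septum and check for leaks.

4. The detection may differ. Compare gain, tune reports, scan or SIM mode and the quantifier ion. Retune, and clean the source if the multiplier voltage has been climbing.

If conversion stays poor with matched settings, derivatize in vials for that instrument. If conversion is steady, even if partial, and your lowest standard is still clear and repeatable, simply calibrate each instrument separately, ideally with labeled phenoxyethanol as the internal standard.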